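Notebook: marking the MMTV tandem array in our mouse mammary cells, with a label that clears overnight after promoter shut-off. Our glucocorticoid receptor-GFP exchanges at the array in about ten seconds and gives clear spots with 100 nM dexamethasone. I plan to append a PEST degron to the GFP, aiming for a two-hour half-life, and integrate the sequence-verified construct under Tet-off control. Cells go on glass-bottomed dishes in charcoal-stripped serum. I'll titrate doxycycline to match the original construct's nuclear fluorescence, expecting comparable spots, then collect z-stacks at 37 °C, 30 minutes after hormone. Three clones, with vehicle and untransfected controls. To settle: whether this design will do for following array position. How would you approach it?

We can start by comparing timescales. A receptor stays at the array for about ten seconds, while the proposed half-life is two hours. Almost every bound molecule will therefore leave long before it is degraded, and the spot will be refilled from the nuclear pool. Faster turnover should not selectively drain the array, provided that pool is maintained.

The degron does something else, though: it destroys some GFP before the chromophore matures. Dark receptors still compete for binding sites, so equal fluorescence means somewhat more total receptor. If we assume a maturation half-time of roughly 30 minutes, about 80% of the molecules would be fluorescent, against perhaps 95% for a long-lived fusion. Even at a saturated array, that would dim the spots only modestly. Since the originals are clear and we want position rather than occupancy, this seems tolerable.

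Could the tag disturb the receptor itself? Proteasome activity influences receptor mobility, and dexamethasone accelerates receptor turnover, but we image after only 30 minutes, so substantial extra loss is unlikely. A serious binding defect would show up directly as missing hormone-dependent spots across the three clones.

Doxycycline can fluoresce and impair mitochondria, but Tet-off titration normally uses nanograms per millilitre, well below the usual troublesome range. Stripped serum limits premature receptor activation, while the vehicle and untransfected controls cover hormone-independent foci and autofluorescence. As for clearance, 12 to 16 hours represents six to eight half-lives. Lingering mRNA will slow the decline, but we can reasonably expect only a few percent to perhaps a tenth of the signal to remain.

I would go ahead as planned. I am fairly confident that this design will mark the position of the hormone-activated array, with slightly dimmer spots being a small risk. The two-hour half-life is still a target, so I am somewhat less sure how complete overnight clearance will be.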